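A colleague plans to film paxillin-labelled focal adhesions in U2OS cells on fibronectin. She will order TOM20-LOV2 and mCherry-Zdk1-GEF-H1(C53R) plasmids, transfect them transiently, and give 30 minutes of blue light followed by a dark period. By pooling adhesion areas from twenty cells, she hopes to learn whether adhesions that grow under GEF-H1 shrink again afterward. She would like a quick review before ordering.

Pooling by light and dark period is the standard analysis, but it counts every dark cell as switched off. GEF-H1 often stays in the cytosol after illumination, so adhesions that look stable may still be under stimulation.

I would order NTOM20-CCL-moxBFP-CCL-LOV2 as the anchor. The plain version tends to aggregate and retrieves cargo poorly, though that rests on informal observation and the replacement's margin is uncertain.

The more important change is to the analysis, because even the redesigned anchor retrieves this cargo in only about half of cells after long exposures. She should record mCherry by epifluorescence throughout, measuring a region clear of the nucleus and crowded mitochondria. A cell qualifies if that signal rises in the light, then sinks toward baseline as its mitochondria brighten again. Only then can she ask whether its adhesions shrink as GEF-H1 falls.

My recommendation is to film about forty cells to keep twenty, score recapture before looking at paxillin, and report the number left out.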